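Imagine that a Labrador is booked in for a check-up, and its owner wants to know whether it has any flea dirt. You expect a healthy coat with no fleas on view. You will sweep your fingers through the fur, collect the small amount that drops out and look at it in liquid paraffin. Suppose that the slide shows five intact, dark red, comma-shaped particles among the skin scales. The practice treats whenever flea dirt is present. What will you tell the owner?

You will say that the dog has flea dirt, and you will recommend treatment.

Some of you will be thinking about wet blotting paper, so let us recall when it matters. In fingertip brushings from dogs without visible fleas or extensive skin lesions, paper reads positive more often than microscopy, mainly in lightly contaminated samples. That is a reason to be careful about a blank slide. When a trace would change treatment, you keep some debris back and test it on paper before calling the sample negative.

Now look at our Labrador. It is that kind of dog, and the sample is small, but the slide shows characteristic dirt. Ask yourselves what paper could contribute. A halo would agree with what you can already see. An absence of halos would not remove those five particles, because one portion of a sparse sample can hold dirt while another holds none. It doesn't matter here whether paper's extra positives come from overlooked fragments or from bloody crusts. Your decision is the same either way.

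So the ordinary procedure is all you need. First, brush the whole body vigorously with your fingertips over a clean surface, so that the debris belongs to this dog. Second, remove the hair and keep any bloody crusts out. Third, mount the debris in liquid paraffin under a 22 × 22 mm coverslip. Fourth, scan it at ×40 for dark red particles that are comma-shaped or round. Fifth, write down what you see and how you collected it.

In our example, the record would say that characteristic flea dirt was present on microscopy of fingertip brushings. You have no need to brush the dog again or to run a second test. Show the owner the slide, explain what the particles are and start the practice's usual flea treatment.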